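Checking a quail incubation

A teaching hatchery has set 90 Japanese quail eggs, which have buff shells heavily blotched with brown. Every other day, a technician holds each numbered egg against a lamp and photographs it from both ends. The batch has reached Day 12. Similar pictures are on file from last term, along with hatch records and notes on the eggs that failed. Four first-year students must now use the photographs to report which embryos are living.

A hasty report would list living embryos as dead. Students tend to demand visible blood vessels, but pigment and blotches can hide both vessels and blood rings in a photograph.

Have them judge the border of the air cell, which stays crisp in life and blurs as dead contents break down. In the blunt-end picture, they should find the bright space and record "alive" for a sharp, smooth border, "not alive" for a blurred border or vague cavity, and "unreadable" for a poor image. In doubtful cases, a uniformly dark, distinctly edged shadow at the pointed end supports life.

Early blurring is inconclusive, so use last term's hatched eggs to establish when the border sharpens and to supply age-matched references. Infertile eggs also lack a sharp border, but their earlier pictures show no growing shadow.

Support for this cue comes from crested ibis, and it is untested as a rule on its own. Have students score other known eggs blind, checking their agreement and their success on living and dead embryos separately. An experienced person should candle any egg again before disposal.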